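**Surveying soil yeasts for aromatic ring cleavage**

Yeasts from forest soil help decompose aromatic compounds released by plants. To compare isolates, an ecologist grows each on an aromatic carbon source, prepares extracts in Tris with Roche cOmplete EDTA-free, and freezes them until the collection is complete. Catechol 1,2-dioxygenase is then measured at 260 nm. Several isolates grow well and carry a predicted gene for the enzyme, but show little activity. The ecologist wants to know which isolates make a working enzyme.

The customary approach is to protect every extract with protease inhibitors, freeze it, and trust that identical handling makes the comparison fair. Its flaw is that the protection can erase the activity being surveyed. The cOmplete EDTA-free mixture can leave a yeast catechol dioxygenase with only a small remnant of its activity, around one part in twenty, and freezing may leave none. Species need not suffer equally, so an active isolate does not vouch for the others.

Treat the low readings as unresolved and regrow those isolates in batches small enough to assay on harvest day. Refrigerating extracts is a poor alternative, since about half the activity can disappear within a day. Separate each harvest into two portions and break them cold near pH 7.5, without EDTA. Include the cocktail in just one.

Immediately test each extract at 20-25°C against about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, with an active reference enzyme in the same run. Wild isolates have no empty-vector control, so correct the 260 nm slope using substrate-only and extract-only blanks. To obtain U/mL, divide the corrected change per minute by 16.8 and by the path length in cm, then multiply by the ratio of assay volume to extract volume.

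Complete the test by mixing cocktail into some untreated extract, reproducing the survey's dose and exposure. When activity is present without cocktail and collapses after its addition, score the isolate positive and repeat the survey's other negatives from fresh cells. Archived extracts may not recover on desalting. If proteolysis proves troublesome, put individual inhibitors through the same test.

Knowledge of this sensitivity is limited to one yeast enzyme, so some isolates may be unaffected. Poor iron loading or a mistaken gene assignment deserves attention once a fresh extract without inhibitors has also failed.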